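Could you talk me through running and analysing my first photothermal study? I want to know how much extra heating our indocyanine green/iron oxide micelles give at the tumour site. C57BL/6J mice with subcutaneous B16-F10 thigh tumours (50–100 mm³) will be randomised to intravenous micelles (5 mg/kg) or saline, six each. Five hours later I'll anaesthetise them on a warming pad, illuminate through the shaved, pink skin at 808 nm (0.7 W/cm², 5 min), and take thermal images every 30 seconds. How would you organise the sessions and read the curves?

If this study gave you a wrong answer despite sensible saline curves, the cause would have to be something that differed between groups besides the micelles, or something the camera missed.

Skin heating is one candidate, since these mice develop dark patches during hair growth. But their trunk pigment lies mainly in growing follicles, and pink, shaved skin has little. Its warming should be modest and shared by both groups. To mislead you, pigmented patches would have to cluster in one group, which is unlikely if the skin is still pink on the day.

The tumour is a much stronger absorber, because B16-F10 usually contains plenty of melanin. Expect substantial heating with saline, possibly ten degrees or more as a rough estimate. Your control measures that directly, though. Melanin may compete for light and shrink the micelles' contribution, but that smaller increment is the true answer for this model.

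What neither group reveals is temperature at depth, since the camera reads the surface. These tumours are only about 5–6 mm across and directly under the skin, so substantial extra heating is unlikely to stay hidden for five minutes. Just report it as surface temperature.

I would run it as planned. Balance both groups within each session and stagger injections so that every mouse is illuminated at five hours. Check power at the tumour plane, keep spot size, camera geometry, emissivity (about 0.98) and pad temperature fixed, and let the baseline settle under anaesthesia. Using the same tumour region in each frame, subtract each mouse's baseline and plot the rise against time. Your main result is the micelle-minus-saline difference in mean rise at five minutes, with its confidence interval, supported by early slopes and absolute peak temperatures. Both curves should climb and begin to level off, and the gap between them is the extra heating from your micelles.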